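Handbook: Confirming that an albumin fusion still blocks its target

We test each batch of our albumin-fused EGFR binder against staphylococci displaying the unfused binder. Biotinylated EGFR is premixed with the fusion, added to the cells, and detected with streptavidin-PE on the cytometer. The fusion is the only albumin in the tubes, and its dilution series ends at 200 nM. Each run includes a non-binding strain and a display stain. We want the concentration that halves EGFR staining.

Comparison with a competitor-free tube is standard, but it can mislead at hundreds of micromolar albumin, where binders may brighten while negatives stay dark. That calls for an unrelated binder of the same target throughout. Our 200 nM maximum is about a thousandfold lower, so proceed normally.

1. Subtract the non-binder's signal to remove background.
2. Divide by display level to allow for expression.
3. Normalize to the fusion-free tube, which is a valid baseline here.
4. Fit an inhibition curve and report its midpoint, since declining staining reflects blocking.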